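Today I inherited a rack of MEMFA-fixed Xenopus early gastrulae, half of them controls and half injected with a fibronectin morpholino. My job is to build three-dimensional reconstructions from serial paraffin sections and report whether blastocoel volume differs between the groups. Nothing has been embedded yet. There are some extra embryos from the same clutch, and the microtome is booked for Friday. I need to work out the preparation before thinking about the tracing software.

I can only measure a cavity if its boundaries survive. The floor is yolky tissue, and any that breaks away could be traced as extra blastocoel, so the volumes depend on how well that yolk cuts.

My instinct is to give such tiny specimens half an hour of xylene to avoid making them brittle. But diameter is a poor guide here. Early Xenopus embryos are said to section better after overnight clearing. Perhaps packed yolk holds on to alcohol, which then blocks a short wax infiltration, though that mechanism is unproven.

Both groups will therefore get 24 hours in 70% ethanol, an hour in absolute ethanol, an hour in absolute isopropanol, and **12–16 hours in pure xylene**. The following morning I'll infiltrate for one hour at 65°C and embed, ready for cutting at 10 μm.

I have no figure for how much this helps, so the extras go through first. I want to see an unbroken roof and the vegetal mass in place. If the cores are soft, I'll investigate dehydration, clearing and wax penetration before considering less xylene.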